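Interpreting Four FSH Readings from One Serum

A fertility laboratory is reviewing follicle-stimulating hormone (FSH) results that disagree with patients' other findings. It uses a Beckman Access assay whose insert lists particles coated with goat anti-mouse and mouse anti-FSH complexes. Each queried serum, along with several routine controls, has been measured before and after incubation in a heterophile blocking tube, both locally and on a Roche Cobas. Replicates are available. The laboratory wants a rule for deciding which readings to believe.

Each reading arises from label retained on particles, whether hormone or something else holds it there. Let H be the hormone's contribution and I the contribution of patient antibodies. The untreated Beckman reading is B0 = H + I.

Blocking removes a fraction f of I. It also introduces mouse antibodies, which may interact with the anti-mouse particles and add a false contribution A. Thus B1 = H + (1 − f)I + A, and B1 − B0 = A − fI.

Calling B1 corrected assumes that f is one and A is zero. For Beckman LH, A is usually small but sometimes multiplies the result by 2 to 40. Other Beckman hormone assays can show spurious rises too, although evidence is sparse and the mechanism unproven. Their size and frequency for FSH must be measured locally. The equations show how.

1. Because A varies unpredictably between sera, no average correction can remove it. Calculate B1/B0 individually, including every control, and plot it on a log scale. Report the median, range, and fractions doubled or halved. A Wilcoxon signed-rank test addresses the general shift but can miss the damaging tail.
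2. The difference between two readings has a relative standard deviation of about √2 × CV. Estimate CV from the replicates and flag changes beyond 1.96 × √2 × CV, or about 2.8 × CV.
3. Treatment adds no hormone, so check that the Roche readings, R0 and R1, agree.
4. Calibration differs between platforms. Estimate k as the median B0/R0 among unremarkable sera, making kR0 an approximation to H.
5. If B1 rises while Roche stays steady, A exceeds fI. Reject B1 as a probable tube artifact.
6. If B1 falls to about kR0, removal of real interference is the likely explanation.
7. Neither a rise nor a stable reading implies that I is zero. Whenever B0 disagrees with kR0, keep investigating, and ask the manufacturer about blocking interference against goat antibodies or alkaline phosphatase.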